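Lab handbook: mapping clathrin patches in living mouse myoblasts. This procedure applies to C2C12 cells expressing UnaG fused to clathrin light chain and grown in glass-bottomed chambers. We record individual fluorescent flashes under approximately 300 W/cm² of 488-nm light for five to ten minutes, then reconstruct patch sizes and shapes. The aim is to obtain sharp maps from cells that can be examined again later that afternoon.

The usual choice for live cells is well-oxygenated medium, which also seems necessary for a label that blinks through photo-oxidation. At this intensity it works poorly. UnaG turns off around five times sooner in air, many flashes are too faint to detect, and extended exposure can stop intracellular movement. Combine oxygen scavenging with bilirubin instead.

1. Prepare the base from phenol-red-free, high-glucose DMEM, 75 mM HEPES at pH 8 and 2% w/v glucose. Glucose feeds the scavenger, and HEPES absorbs the resulting acid.
2. Add 560 µg/mL glucose oxidase and 400 µg/mL catalase immediately before use. This step matters most, because lowering oxygen lengthens each flash without ending blinking. Catalase removes the peroxide that the oxidase makes.
3. Include 0.3–1 µM bilirubin, since darkened UnaG recovers by binding a fresh molecule. Together, the additives protect cells, probably by reducing reactive oxygen species, although their separate contributions are uncertain.
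4. Fill the chamber generously to slow acidification. Omit thiols, ascorbate and ultraviolet pulses, which are unnecessary here.
5. Adjust density through bilirubin and light, because letting air in sacrifices photons. The on-rate is about 0.12 × bilirubin (µM) per second, and the off-rate is about 0.02 × intensity (W/cm²) per second. At 0.5 µM and 300 W/cm², roughly 1% of molecules are bright. Decrease bilirubin first when spots overlap within patches.
6. Expose for over 150 ms when patches are stable, to collect around 1,200 photons per event. Shorter frames follow motion better but reduce precision.
7. Compare photon counts with a chamber lacking enzymes, to confirm that the buffer works.
8. Replace growth medium and monitor lit and unlit cells for several hours, including internal movement, shape and a viability stain. Frozen cells can look healthy, and evidence for three-hour survival comes only from Cos7 under epi-illumination, so myoblasts need their own validation.

Avoid relying on this buffer for questions about oxygen-dependent processes.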